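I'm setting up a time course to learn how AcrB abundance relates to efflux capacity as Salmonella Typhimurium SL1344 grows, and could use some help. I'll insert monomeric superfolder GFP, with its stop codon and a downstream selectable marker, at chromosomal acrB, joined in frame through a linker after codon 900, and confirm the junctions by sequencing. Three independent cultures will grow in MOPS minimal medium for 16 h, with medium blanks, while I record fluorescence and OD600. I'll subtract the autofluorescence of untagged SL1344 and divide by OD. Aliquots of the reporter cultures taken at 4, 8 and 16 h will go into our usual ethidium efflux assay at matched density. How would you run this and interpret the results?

The comparison depends on the tagged protein still being a working pump, so the insertion site is the first thing to check. AcrB is about 1,049 residues long, with twelve transmembrane helices. Inserting GFP and its stop codon after codon 900 removes roughly the last 150 residues, cutting at about the ninth helix and losing the final three. These carry essential parts of the proton relay, including Lys940, Arg971 and Thr978. Neither a linker nor superfolder GFP can compensate, and junction sequencing would look perfectly correct.

Because this is the only copy of acrB, the reporter should behave like an acrB knockout. Expect slow ethidium efflux at 4, 8 and 16 h, with the residual activity coming from other pumps. You may still see fluorescence, but it would reflect the synthesis, folding and degradation of a truncated membrane protein. Comparing it with efflux could falsely suggest that AcrB abundance and activity are unrelated.

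I would redesign before running the time course. Put the linker and GFP after the last sense codon, removing only the native stop, so the tag sits on the cytoplasmic C terminus. Excise the marker if possible. Then compare ethidium efflux and a few substrate MICs with untagged SL1344 and an acrB deletion, and use an anti-GFP blot to confirm full-length fusion with little free GFP, including at 16 h.

If the new strain behaves like wild type, use your planned sampling, subtracting blanks and density-matched autofluorescence before interpreting fluorescence per OD as approximate AcrB per biomass. Include the parent and deletion at each efflux time point, with consistent loading and re-energisation, and compare abundance with the efflux rate above the deletion's baseline. Parallel changes would support abundance contributing to capacity, while divergence would point towards proton motive force, partner availability or envelope permeability.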